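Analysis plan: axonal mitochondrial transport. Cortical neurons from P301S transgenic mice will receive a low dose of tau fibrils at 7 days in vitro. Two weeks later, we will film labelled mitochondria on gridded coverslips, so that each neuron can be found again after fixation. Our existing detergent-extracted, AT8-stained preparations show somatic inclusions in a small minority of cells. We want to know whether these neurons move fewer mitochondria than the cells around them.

We will test inclusion-negative neighbours against unseeded P301S cultures before treating them as controls. Extraction can remove widespread, seed-induced diffuse and punctate AT8 signal. If a fraction f of controls is equally impaired, the measured difference is (1 − f) times the true effect.

1. We will pilot seeded and unseeded P301S cultures, fixing in 4% paraformaldehyde without detergent, then permeabilising and staining for AT8 and a neuronal marker. If negative neurons are scarce, we will reduce seed dose or incubation time. Failing that, unseeded cultures become the reference, which cannot establish cell autonomy.
2. We will measure transport in seeded and unseeded cultures of both P301S and wild-type neurons.
3. If AT8 separates the pilot cultures, recorded coverslips will be stained unextracted, with sisters extracted to confirm insoluble aggregates. Otherwise, as when AT8 is high regardless of seeding, we will score inclusions blind using MC1, pFTAA or extraction, omitting steps 5 and 6.
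4. Imaging settings will be identical across conditions and will capture faint somatic and neuritic signal, with an additional lower exposure for inclusions.
5. Thresholds for somatic intensity, neuritic intensity and puncta density will start at the 95th to 99th percentiles of identically processed, unseeded P301S neurons. These are not validated cutoffs.
6. A scorer blind to transport will label neurons inclusion-bearing (dense somatic aggregates), early-pathology (diffuse or punctate signal above baseline, without inclusions) or apparently unaffected (within baseline in the soma and all traceable processes, including the filmed axon).
7. We will compare classes within coverslips, vary the thresholds and, if the pilot succeeded, relate transport to continuous AT8 burden.

A deficit in negative neighbours could reflect undetected pathology or network effects. Evidence for the early staining is thin, laboratories report mixed results, and its link to dysfunction rests on network-level correlations. We will therefore measure its prevalence and relationship to transport ourselves.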